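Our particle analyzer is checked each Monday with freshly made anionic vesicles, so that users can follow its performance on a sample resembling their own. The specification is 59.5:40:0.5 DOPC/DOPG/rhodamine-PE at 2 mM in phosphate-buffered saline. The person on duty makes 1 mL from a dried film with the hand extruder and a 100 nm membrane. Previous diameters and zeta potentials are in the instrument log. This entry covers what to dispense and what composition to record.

1. Dispense 1.19 µmol DOPC, 0.80 µmol DOPG and 0.01 µmol dye, exactly matching the specification. Recipes need adjusting for DOPG enrichment when vesicles are fused in fluorinated-oil droplets and released. This sample is simply hydrated and extruded, so its ratio carries through.

2. Mix in solvent, dry under nitrogen, and apply vacuum for two hours, because residual solvent alters bilayers.

3. Hydrate in 1 mL of phosphate-buffered saline for 30 minutes, and vortex until the glass is clean so that all the lipid is suspended.

4. Extrude 21 times. An odd number leaves the sample on the side away from unfiltered material.

5. Measure size and zeta potential at the dilution and temperature used in the log. Keep the buffer identical, since ionic strength changes zeta potential even at fixed composition.

6. If either reading is outside its usual range, run a certified standard to distinguish an instrument fault from a preparation error.

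7. Record the batch as 40 mol% DOPG. Routine lipid analysis is unnecessary because no step is expected to remove one component selectively.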